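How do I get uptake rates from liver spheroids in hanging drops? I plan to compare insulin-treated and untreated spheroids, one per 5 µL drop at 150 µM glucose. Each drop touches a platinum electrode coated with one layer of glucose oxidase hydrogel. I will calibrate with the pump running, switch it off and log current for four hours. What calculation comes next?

Most people would divide current by the calibration slope, but in your drops that overstates glucose and understates uptake. Without flow, the enzyme's hydrogen peroxide collects and takes hours to clear. Expect tissue-free current to climb by about half, even after allowing for evaporation.

Run matching drops without spheroids first, each with an extra electrode coated in enzyme-free hydrogel. If that electrode stays quiet and evaporation-corrected glucose reads true, the slope will do.

If it shows substantial peroxide, try a two-species fit. Fit volume as V(t) = V0 − E·t, multiply background-subtracted current by V(t)/V0, and fit the result to a·exp(−kP·t) + c·exp(−k·t). As a working assumption, assign the faster rate to glucose depletion, k, and the slower to peroxide clearance, kP. Discard fits with complex exponents.

Subtract the sensor's consumption using kS = k − S/(F·V0), where S is your slope and F is Faraday's constant, assuming the coating collects half its peroxide. Uptake is kS·C0·V0·exp(−k·t), with C0 = 150 µM.

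Assay glucose in harvested spheroid drops, and base the insulin comparison on the assay wherever the two disagree.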